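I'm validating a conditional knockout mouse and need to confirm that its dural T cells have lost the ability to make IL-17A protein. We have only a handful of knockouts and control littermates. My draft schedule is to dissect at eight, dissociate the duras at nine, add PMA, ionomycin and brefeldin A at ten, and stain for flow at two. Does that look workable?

Swap the middle two steps. Put the whole duras into your stimulation mix for four hours at 37°C, then dissociate them with collagenase D and DNase I for 30 minutes and stain. Viability is said to be markedly poorer when dural cells are stimulated after digestion, and an empty IL-17A gate proves little if hardly any T cells survived. Your order can work, and the case against it is just one lab's observation without numbers, so check live T cell recovery both ways in spare wild-type mice before using the knockouts.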